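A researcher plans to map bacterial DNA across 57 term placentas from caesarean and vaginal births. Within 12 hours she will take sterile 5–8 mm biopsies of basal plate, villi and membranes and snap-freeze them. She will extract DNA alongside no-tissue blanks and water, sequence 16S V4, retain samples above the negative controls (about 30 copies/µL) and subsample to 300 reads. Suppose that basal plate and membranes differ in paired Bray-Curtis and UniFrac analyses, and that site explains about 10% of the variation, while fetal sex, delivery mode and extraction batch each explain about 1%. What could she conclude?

If this result turned out to be misleading despite clean controls, I would look first at what happened before the biopsy. Extraction blanks never pass through the birth canal, and sterile instruments cannot remove bacteria already on the tissue. Vaginal organisms could coat the membranes and basal plate unequally, exceed the blank threshold and produce a consistent paired difference.

For that to explain your result, though, vaginally delivered placentas should look substantially different from caesarean ones, with the site contrast concentrated among them. Delivery mode explains only about 1% of the variation, close to what a two-level factor would get by chance in a dataset this size, against 10% for site. An effect confined to one site could be diluted in that overall figure, but contamination heavy enough to dominate should still leave a clearer trace. Provided both delivery groups remain well represented after filtering, this is an unlikely explanation. Seeing the same contrast in the caesarean samples, especially those delivered before labour, would confirm that.

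I would also consider reagent DNA, which takes a larger share of reads in whichever tissue has fewer bacteria. To create the whole contrast, it would have to remain a major component of the retained samples. Excluding samples at blank levels and finding little batch effect both weigh against that, although it is worth checking that the distinguishing taxa are not those in the blanks. Subsampling to 300 reads mainly loses rare taxa and adds noise, so it is unlikely to manufacture a paired difference.

She could reasonably conclude that, among samples with signal above background, bacterial DNA profiles differ between basal plate and membranes, with site explaining a modest share of variation and delivery mode, sex and batch explaining little. That is a finding about the distribution of DNA, and it does not establish living, resident communities.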